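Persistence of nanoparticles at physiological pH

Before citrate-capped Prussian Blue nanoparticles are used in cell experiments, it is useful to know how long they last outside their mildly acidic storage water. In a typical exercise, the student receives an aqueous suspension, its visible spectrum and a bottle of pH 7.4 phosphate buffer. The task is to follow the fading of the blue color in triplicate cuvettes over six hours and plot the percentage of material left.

Two processes reduce the absorbance. The first is a reversible response to pH, probably deprotonation of water bound to surface iron, which displaces the band to shorter wavelengths and lowers it by about one fifth. It is complete in seconds. The second is decomposition, which proceeds over hours. Comparison with the supplied water spectrum lumps them together and overstates the damage.

To isolate decomposition, let each cuvette provide its own reference. Zero the instrument on particle-free buffer at the working temperature. Dilute the suspension into that buffer, mix, and measure within one minute at the buffer peak, near 685–690 nm. Divide every later blank-corrected absorbance at that wavelength by this first value and multiply by 100. Verify that the pH has held, since drift also alters absorbance.

The size of the initial drop is not established for every formulation. To examine it, return a freshly mixed portion to the stock's pH and correct its spectrum for the added volume. Full recovery supports a reversible change, while incomplete recovery points to some real loss.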